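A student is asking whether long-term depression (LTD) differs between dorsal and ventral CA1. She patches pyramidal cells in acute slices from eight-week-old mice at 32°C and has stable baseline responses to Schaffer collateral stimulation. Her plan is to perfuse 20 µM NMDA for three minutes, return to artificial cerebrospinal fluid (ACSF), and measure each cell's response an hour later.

**What could distort her comparison?**

Some neurons may never repolarize, probably because NMDA lingers during washout. Discarding them could select resistant cells in each region.

**What should she change?**

She should follow NMDA immediately with five minutes of the antagonist APV at 100 µM, then wash. Her ACSF should contain 1.3 mM Mg²⁺ and 1 mM ascorbate throughout.

**Will she still get LTD?**

Yes, provided APV arrives only as induction ends. Its protective benefit has not been quantified, so she should count recovery failures in both regions.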